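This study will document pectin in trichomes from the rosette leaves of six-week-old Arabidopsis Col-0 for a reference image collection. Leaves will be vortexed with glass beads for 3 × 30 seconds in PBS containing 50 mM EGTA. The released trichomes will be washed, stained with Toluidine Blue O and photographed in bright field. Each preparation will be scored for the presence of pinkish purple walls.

A five-minute stain followed by direct inspection is the natural first choice, and it suits these samples. That timing becomes misleading when trichomes are released by an hour or more of gentle stirring. As judged informally under the microscope, most such cells are still faint at five minutes and are colored after about an hour. They need the longer incubation and a Ruthenium Red cross-check before paleness is attributed to pectin loss.

The trichomes in this study will be released by brief vortexing, after which most turn pinkish purple within five minutes. There is therefore no reason to lengthen the incubation or add a comparison of release methods.

All preparations will receive the same dye solution and rinse, and images will be taken at fixed illumination and white balance. A preparation will be scored as positive when most of its trichomes are pinkish purple, and that score will be reported as histochemical evidence of pectin. Staining will proceed for five minutes.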